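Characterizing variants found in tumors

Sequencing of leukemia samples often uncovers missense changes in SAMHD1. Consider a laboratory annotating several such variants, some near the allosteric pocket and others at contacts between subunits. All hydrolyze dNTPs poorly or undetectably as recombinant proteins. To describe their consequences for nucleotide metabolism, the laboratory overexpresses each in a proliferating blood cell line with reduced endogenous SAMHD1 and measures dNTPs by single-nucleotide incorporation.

Interpretation begins with the kind of defect. A damaged catalytic site should leave pools near those of empty-vector cells. Damaged regulation is less decisive, because an enzyme that appears inert after purification may still work when plentiful inside a cell. The allosteric mutant D137A, for example, can give pools intermediate between vector and wild type. Partial depletion is therefore a reasonable expectation for these variants, and none should serve as the null.

Assign that role to the catalytic mutant D207N, expressed at a comparable level. For each nucleotide, calculate

R = (vector pool − variant pool) / (vector pool − wild-type pool).

Estimate its uncertainty from independent experiments, and confirm that D207N lies near zero. An R of one half means half the wild-type depletion. It does not mean half the catalytic rate, since synthesis and consumption also shape pools.

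Depletion under overexpression does not establish that a variant functions in a tumor. The evidence is narrow and inconsistent across laboratories, so verify the ranking by LC-MS/MS and repeat near endogenous expression, preferably in knockout cells.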